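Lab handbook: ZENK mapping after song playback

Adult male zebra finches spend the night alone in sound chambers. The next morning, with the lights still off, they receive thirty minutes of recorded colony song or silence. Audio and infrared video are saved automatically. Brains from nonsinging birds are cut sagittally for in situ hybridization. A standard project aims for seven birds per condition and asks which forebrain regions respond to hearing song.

1. Pilot to find p, the fraction remaining awake, silent and still, then book 7/p birds. Playback may set half or more hopping despite darkness, although that figure is rough.
2. Count hops, steps and wing movements blind, including the preceding hour, because movement itself induces ZENK around song nuclei.
3. Fix one cutoff from resting controls before viewing sections, so staining cannot sway inclusion.
4. Compare only qualifying birds from both conditions, keeping movers separate. Pooling makes movement areas look auditory.
5. Report exclusions, because still birds may be less responsive.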